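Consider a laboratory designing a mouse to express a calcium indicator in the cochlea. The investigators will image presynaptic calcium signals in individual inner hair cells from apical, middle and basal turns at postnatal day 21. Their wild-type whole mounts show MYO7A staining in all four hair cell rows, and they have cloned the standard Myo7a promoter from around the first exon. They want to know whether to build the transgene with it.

A promoter fragment reports the transcript it belongs to, whereas an antibody may detect several isoforms. For Myo7a, the distinction matters when expression is required in basal outer hair cells or evenly across outer hair cells. The standard promoter is weak in those cells at the apex and essentially silent at the base, where MYO7A probably arises from another start site.

Here the recordings come from inner hair cells. The canonical isoform supplies most of their MYO7A, and its promoter drives strong expression in them. The investigators should use it and follow the ordinary procedure.

First, they record the target as inner hair cells in all three turns at day 21. This defines what an acceptable line must show.

Second, they assemble the promoter, the indicator coding sequence and a polyadenylation signal in that order, and verify the construct by sequencing.

Third, they generate several founders and breed each as a separate line, because insertion site and copy number can affect any randomly integrated transgene.

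Fourth, they prepare whole mounts at day 21, stain for the indicator and MYO6, and image each turn with identical settings. A nontransgenic littermate establishes the background.

Fifth, they calculate the fraction of positive inner hair cells in each turn and divide indicator intensity by MYO6 intensity in each cell. MYO6 is a useful reference because it is stable along the cochlea. Existing reporter evidence for the promoter is qualitative, so these measurements establish the level in their own lines.

Sixth, they note labeling elsewhere. The promoter is not exclusive to inner hair cells, but the single inner row is easily distinguished when drawing imaging regions.

Finally, they choose a line with consistent inner hair cell expression, normal hearing and a clear indicator response to depolarization, and begin recording.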